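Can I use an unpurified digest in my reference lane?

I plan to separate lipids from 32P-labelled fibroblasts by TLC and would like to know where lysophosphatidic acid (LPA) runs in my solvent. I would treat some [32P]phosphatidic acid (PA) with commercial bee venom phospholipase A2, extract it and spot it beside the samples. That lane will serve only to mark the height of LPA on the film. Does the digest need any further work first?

No, the crude extract will do.

These digests need more care when they supply LPA for an assay, or when the yield is inferred from how much PA has gone. With a fluorescent, ether-linked PA, bee venom digests can contain a product that runs as monoglyceride. Monoglyceride has no phosphate, so film would miss it. Someone who depended on the composition would therefore stain a plate of the digest beside a no-enzyme control and measure the recovered LPA directly.

You are asking the lane only for a position. Any monoglyceride in it leaves no image, and the radioactive LPA still runs where LPA runs, whatever fraction of the PA it represents.

Extract the digest by your usual procedure for LPA and load enough counts to give a clear spot in the exposure you intend for the cell samples. Put a little undigested PA in the next lane so that you can recognize leftover substrate. Develop everything on one plate, expose the film and use the digest's LPA spot as your marker.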